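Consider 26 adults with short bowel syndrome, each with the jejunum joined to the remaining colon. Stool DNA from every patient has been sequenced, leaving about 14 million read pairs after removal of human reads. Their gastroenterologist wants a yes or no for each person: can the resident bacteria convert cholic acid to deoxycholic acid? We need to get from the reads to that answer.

A read matches a protein because of shared sequence, whatever job its source gene performs. The count for each bai gene is thus the sum of fragments from true carriers and fragments from similar genes in other bacteria.

Now remove the carriers, as may happen in a shortened gut. The second term remains. Since baiA, baiB, baiCD, baiF and baiH belong to large enzyme families, that term can plausibly be large for all five at once. This would explain why they appear together in stool with almost no secondary bile acids. Requiring their agreement therefore offers little protection.

We need a gene whose second term is small, and baiE is the best candidate. Both baiG and baiI also mark the operon, but some producers lack one, so they can only corroborate.

The first term, meanwhile, counts only carriers resembling our references. Most human gut baiE can come from uncultured Oscillospiraceae, which classic references may miss. Relaxing the identity cutoff would inflate the second term with baiE-like genes outside complete operons, so we must widen the references. The steps follow.

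1. Align to all eight Bai proteins from Clostridium scindens, Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8 and Eubacterium sp. c-25, with homologs as decoys.
2. Require two independent fragments per gene at 80% identity over 30 residues.
3. Tabulate genes by patient, and discount those that persist without the rest of the operon.
4. Call baiE plus baiG or baiI positive, checking that the five common genes accompany them. Call absence of all three negative.
5. Inspect alignments for other patterns, and let baiE settle the answer.

Sampling limits the negatives. Expected fragments equal roughly pairs × abundance × gene length / genome length. A carrier at 0.1% gives 14,000,000 × 0.001 × 500 / 3,500,000 = 2 baiE fragments, so it will often be missed.

The marker choice has thin support, and the cutoffs are provisional. Test both by measuring fecal bile acids in some patients.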